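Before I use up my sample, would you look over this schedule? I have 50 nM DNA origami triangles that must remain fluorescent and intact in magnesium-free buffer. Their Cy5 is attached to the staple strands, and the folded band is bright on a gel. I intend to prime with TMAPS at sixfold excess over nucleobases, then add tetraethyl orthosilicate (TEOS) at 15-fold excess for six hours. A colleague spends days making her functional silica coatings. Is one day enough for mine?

Yes, keep your schedule. Trouble arises when a bulky dye or disulfide silane competes with TEOS, which can govern the shell's behavior even as the minor component. Those coatings call for sequential addition or, for degradability, complete replacement of TEOS with more precursor and time. Your dye is already on the staples, so no bulky silane needs incorporating.

Prime and coat for six hours as planned. Coating results are mixed from lab to lab, so check that the triangles remain intact and fluorescent after three hours in magnesium-free Tris-acetate-EDTA, alongside a bare control.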